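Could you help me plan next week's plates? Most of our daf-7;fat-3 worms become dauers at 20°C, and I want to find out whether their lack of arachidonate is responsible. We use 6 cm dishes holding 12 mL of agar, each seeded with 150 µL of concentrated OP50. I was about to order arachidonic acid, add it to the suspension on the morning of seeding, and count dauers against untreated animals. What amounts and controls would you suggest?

Buying the free acid is the natural choice, but added this way it can leave dauer formation unchanged even when arachidonate is what the worms lack. Order high-purity methyl arachidonate, which can rescue at the same dose. The sodium salt probably will not solve the problem.

1. Dissolve the ester at 31.9 mg/mL in ethanol to give 100 mM. Freeze it under inert gas.
2. Just before seeding, mix 6 µL into each 150 µL of bacteria. This gives 50 µM over your 12 mL of agar. Dosing by lawn volume would supply eightyfold too little.
3. Prepare matched ethanol plates, plus 90 nM Δ7-dafachronic acid plates to show that the arrest can be rescued. Keep cholesterol at 13 µM, since a large excess partly rescues.
4. Add 80–100 eggs per plate and score after 72 hours at 20°C.

The evidence on chemical form is narrow, so include 50 µM free acid if you want to check it yourself. Should the ester fail, measure uptake in washed worms before concluding anything. Even partial rescue would implicate arachidonate or one of its products.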